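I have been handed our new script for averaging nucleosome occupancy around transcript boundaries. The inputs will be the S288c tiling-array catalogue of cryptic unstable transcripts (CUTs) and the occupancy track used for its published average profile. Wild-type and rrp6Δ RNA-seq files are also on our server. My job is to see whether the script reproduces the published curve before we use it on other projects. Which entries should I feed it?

A hasty reading of this curve would credit CUTs in general with a mild 3′ nucleosome dip. That dip comes mainly from the fifth or so of entries that rrp6Δ RNA-seq does not recover, probably because many of them are not really CUTs. If I were describing the biology of the class, I would retest the entries for stabilisation and plot the confirmed and unconfirmed ones apart.

But my question is whether our code gives the same answer from the same inputs. The published average used the full catalogue, so mine must too. Filtering would change the expected curve, and I could no longer tell a bug from a difference in membership. The dip is simply part of the shape I need to match.

I will copy the published window, alignment points and normalisation, make sure minus-strand entries are flipped, and overlay the two curves. Any mismatch will send me back to the settings and code. The RNA-seq is not needed, and I will run every entry.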